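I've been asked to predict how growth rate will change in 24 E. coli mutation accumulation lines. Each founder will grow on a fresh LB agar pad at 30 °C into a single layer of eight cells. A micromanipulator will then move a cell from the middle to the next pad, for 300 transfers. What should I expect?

Always collecting from one place can skew a sample if something different lives elsewhere. Surveys of deer hides miss a parasitic worm whose nodules stay on the carcass. Likewise, picking the centers of mature colonies yields slower, hardier lines than picking edges, probably because the interior starves. That's why those colonies need resuspending whole.

But this requires a middle that differs from the edge. My eight cells all touch fresh medium, and are far too few to exhaust it. There's no starved interior to select from.

We can pick as planned. Three doublings per transfer gives 900 generations, so I expect little change in most lines, with at most a small average decline.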